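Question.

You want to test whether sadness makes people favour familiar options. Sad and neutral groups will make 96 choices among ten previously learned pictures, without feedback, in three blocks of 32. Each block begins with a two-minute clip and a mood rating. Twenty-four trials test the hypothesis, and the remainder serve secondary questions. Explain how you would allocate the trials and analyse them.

Model answer. The design delivers the same kind of treatment three times, so allocation depends on whether each delivery is equally potent. Often it is not, since a response can wane even as other signs of treatment remain. In zebrafish larvae, a kinase's activity can return despite daily replacement of its inhibitor, possibly through feedback, although the heart stays abnormal.

Here the clips correspond to the renewed drug, and choices to the response that escapes. Eight critical trials per block would mix an early effect with weaker ones, understating sadness's influence and risking a false negative.

Specifically, re-induction can keep shifting reported mood while the effect on choice falls sharply between blocks, for reasons unknown. An even split may forfeit a third to a half of the effect, and halving an effect roughly quadruples the sample needed. I would place all 24 critical trials in block one, with eight necessary fillers, and preregister that group contrast. Secondary trials would follow, with the caveat that they will probably understate mood effects. I would judge persistence by plotting choice differences by block, since ratings cannot establish it.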